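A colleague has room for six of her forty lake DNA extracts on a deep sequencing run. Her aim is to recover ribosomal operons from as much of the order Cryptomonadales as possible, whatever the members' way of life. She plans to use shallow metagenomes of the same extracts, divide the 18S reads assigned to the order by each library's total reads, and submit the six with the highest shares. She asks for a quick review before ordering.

The ranking suits the aim. Selecting cryptophyte reads by name becomes risky when the result is presented as the abundance of photosynthetic cells. A reservoir can be full of cells that bind a cryptophyte probe without showing a plastid, even as its cryptophyte reads mostly bear the names of algae. A claim about photosynthetic abundance would therefore call for counts of plastid-bearing cells in preserved water.

Here, however, she wants any member of the order. An operon from a colorless member is as welcome as one from a pigmented member, so scoring plastids would not improve her choice. It could even steer her away from useful extracts.

A share is also the appropriate quantity. Deeper sequencing draws from the same DNA mixture, so the expected number of target 18S reads is approximately the shallow share multiplied by the new read total. Dilution by other organisms is exactly what she needs the ranking to reflect.

She should sort the forty extracts by their Cryptomonadales share and submit the top six as planned.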